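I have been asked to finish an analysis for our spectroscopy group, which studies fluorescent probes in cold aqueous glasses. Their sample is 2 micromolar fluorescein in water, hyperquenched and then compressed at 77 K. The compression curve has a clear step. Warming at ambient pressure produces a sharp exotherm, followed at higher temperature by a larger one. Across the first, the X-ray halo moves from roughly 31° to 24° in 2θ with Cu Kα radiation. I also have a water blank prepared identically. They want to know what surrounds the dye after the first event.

The concentration is only 2 micromolar, and there is no buffer or cryoprotectant. Water is about 55.5 molar, so that means roughly one dye molecule for every 28 million water molecules.

That determines how much work I need to do. At several mole percent of salt, a solute-dominated glass can become mobile near 140 K and give up its densification, producing an exotherm and halo shift through relaxation alone. For such a sample I would check whether the pressure-annealed dense glass retains a separate, lower glass transition, and follow the halo through the change. Here the solute is about a million times too dilute for that. The bulk signals belong to water, and the ordinary comparison with the blank will do.

First, I will subtract the holder background from the diffraction patterns and look for Bragg peaks, since frost or crystallized material would affect the analysis.

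Second, I will fit the halo positions before and after the first exotherm, treating sample and blank identically.

Third, I will draw a baseline under that exotherm, read its onset, integrate the heat flow over time, and divide by the moles of water. I will keep the later peak out of the integral, since that is where crystallization is expected.

Fourth, I will compare the onset and enthalpy with the blank at the same heating rate. Reports from different laboratories do not fully agree, and preparation affects the numbers, so anyone repeating this should check against their own blank.

Provided those routine comparisons agree, I will write that the matrix undergoes water's polyamorphic transition and is low-density amorphous ice after the first event. I will add that these measurements describe the bulk matrix and do not resolve the dye's immediate hydration shell. I see no reason to request a concentration series or further press time.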